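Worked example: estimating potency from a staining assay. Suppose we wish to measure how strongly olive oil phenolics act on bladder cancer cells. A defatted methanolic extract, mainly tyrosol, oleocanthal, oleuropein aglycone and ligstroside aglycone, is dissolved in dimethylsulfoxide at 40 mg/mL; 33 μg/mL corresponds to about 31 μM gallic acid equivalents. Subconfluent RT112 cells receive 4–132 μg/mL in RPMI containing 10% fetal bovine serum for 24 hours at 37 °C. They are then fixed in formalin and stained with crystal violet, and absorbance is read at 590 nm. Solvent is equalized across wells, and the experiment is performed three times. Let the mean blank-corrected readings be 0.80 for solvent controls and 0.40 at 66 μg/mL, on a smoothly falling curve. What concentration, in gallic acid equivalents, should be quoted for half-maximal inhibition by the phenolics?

Crystal violet reports the amount of material still attached to the well, so a fall from 0.80 to 0.40 means roughly half as much adherent cell mass, whether through slower growth, death or detachment. The phenolics absorb negligibly at 590 nm and are removed before staining, and their reducing power does not generate signal as it can in a tetrazolium assay. Dimethylsulfoxide is at most 0.33% and is matched, so an inert extract would give a flat curve near 0.80.

A less obvious possibility is that the phenolics oxidise in the medium and produce hydrogen peroxide. This could give a smoothly falling curve even if they had no direct action on the cells. Rapid autoxidation, however, mainly requires a catechol or galloyl group. Tyrosol, oleocanthal and ligstroside aglycone are monophenols, leaving oleuropein aglycone as the only catechol among the main components. Gallic acid is merely the calibration standard. If the catechol makes up roughly a quarter of the phenolics, it could supply something like 10–20 μM peroxide in total, released over hours while the cells and, to a lesser extent, the serum remove it. Halving an established carcinoma monolayer usually takes a bolus of roughly many tens to hundreds of micromolar. Peroxide may therefore contribute, but it is unlikely to account for most of the inhibition. Adding catalase would test this if a mechanistic claim were later needed.

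The reading at 66 μg/mL is exactly half the control, and the conversion is 66 × 31/33 = 62. The value to quote is therefore about 62 μM gallic acid equivalents, or 66 μg/mL of extract, for half-maximal reduction of adherent RT112 cell mass after 24 hours in RPMI with 10% serum.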